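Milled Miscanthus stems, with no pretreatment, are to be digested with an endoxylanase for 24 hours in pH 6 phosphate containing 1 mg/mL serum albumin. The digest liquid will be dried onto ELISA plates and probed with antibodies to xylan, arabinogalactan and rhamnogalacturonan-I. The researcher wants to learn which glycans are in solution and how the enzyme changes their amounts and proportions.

A glycan gives a signal only if it dissolves, stays dissolved during handling, and sticks to the well. Each condition dictates part of the procedure.

Staying dissolved matters most. A customary stop of 5 minutes at 95 °C can remove much of the arabinogalactan and rhamnogalacturonan-I signal, probably because attached proteins precipitate. If so, clearing the solids first offers no protection. Heating all tubes alike merely makes the loss invisible. It follows that the stop should be cold.

1. Raw grass releases arabinogalactans into plain buffer, so prepare replicate no-enzyme controls as well as enzyme-only blanks. Heat one additional set of the no-enzyme controls.
2. Stop everything else with 5 minutes on ice.
3. Spin for 15 minutes at 4,000 × g and 4 °C, then filter cold through low-binding 0.2 µm membranes.
4. Snap-freeze single-use aliquots and hold them at −80 °C, lyophilizing any that are too dilute.
5. Assay total sugar in one aliquot, and thaw the rest on ice immediately before coating.
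6. For proportions, dry 300 ng of glucose equivalents per well, such as 50 µL at 6 µg/mL. For amounts released, dilute all samples equally.
7. For each antibody group, allow heat only if heated and unheated controls agree within replicate variation. The evidence is thin, albumin may contribute, and no correction factor exists.
8. Cold leaves the enzyme intact, so check for digestion during drying. Mix a little soluble xylan into a clarified control, and coat it with and without freshly added enzyme. If the signal drops with enzyme, read xylan from a heat-inactivated aliquot, and pectins and arabinogalactans from an unheated one.
9. Short oligosaccharides fail to stick, so good digestion can reduce the xylan signal. Verify hydrolysis by reducing-sugar assay or mass spectrometry.

This reasoning applies most clearly to liquid from un-pretreated material. Heat is less of a concern for solid residues or ammonia-pretreated grass.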